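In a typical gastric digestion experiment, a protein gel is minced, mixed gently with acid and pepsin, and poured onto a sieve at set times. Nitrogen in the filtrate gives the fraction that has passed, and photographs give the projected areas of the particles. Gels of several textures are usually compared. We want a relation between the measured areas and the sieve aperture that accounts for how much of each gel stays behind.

A hasty calculation from separated fragments would predict complete passage for a fine, sticky mince that is in fact partly retained. The error follows from what a sieve sorts, which is whatever moves as one body.

An object of projected area A has equivalent diameter d = 2√(A/π). If n similar fragments adhere side by side, their area is roughly nA, giving a diameter near d√n. Four 1 mm fragments thus make a 2 mm object, too large for a 1.5 mm aperture. Gentle mixing can preserve such objects. Dispersal resets n towards one, and photographs taken before digestion cannot show what n becomes in the tube.

We must therefore measure before disturbing anything. Pour a dedicated tube gently into a dish, photograph it undiluted, and tilt it to confirm attachments. Without watershed splitting, sum the areas of objects exceeding the aperture and divide by the total area. Then disperse and rephotograph. The ratio of intact to dispersed area-weighted median diameters should exceed one when clumps exist.

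This geometry is approximate and the procedure untested, so check it against sieving and a nonsticky control.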